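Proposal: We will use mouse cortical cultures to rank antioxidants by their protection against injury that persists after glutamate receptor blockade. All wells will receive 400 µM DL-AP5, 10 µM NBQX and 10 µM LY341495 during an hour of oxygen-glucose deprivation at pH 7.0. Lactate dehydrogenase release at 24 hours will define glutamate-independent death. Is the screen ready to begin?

Review: The design treats whatever survives blockade as an untouched remainder. But inhibitors can disturb related or coupled processes, and when these feed the same readout, treatment can add to the very thing it should reduce. Aminooxyacetate, given to stop bacteria making hydrogen sulfide, can increase its release, probably by also inhibiting enzymes that consume it.

In these neurons, the other route to the readout is the acid-sensing channel ASIC1a. The cocktail may enlarge the supposedly glutamate-independent injury, so the winning antioxidant could be one that counters damage the assay itself introduced.

Two changes are needed first. The L-isomer of AP5 directly potentiates ASIC1a at this pH, so replace the racemate with 50 µM D-AP5 and match pH within 0.02 units after all additions. Also, even the corrected cocktail can raise extracellular glutamate severalfold during deprivation and worsen ASIC-dependent death, glutamate being a potentiator too. Measure glutamate in the medium, and run vehicle and cocktail with and without ASIC1a inhibition, using 100 ng/mL psalmotoxin-1 or knockout cultures, before deciding what the remaining death represents.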